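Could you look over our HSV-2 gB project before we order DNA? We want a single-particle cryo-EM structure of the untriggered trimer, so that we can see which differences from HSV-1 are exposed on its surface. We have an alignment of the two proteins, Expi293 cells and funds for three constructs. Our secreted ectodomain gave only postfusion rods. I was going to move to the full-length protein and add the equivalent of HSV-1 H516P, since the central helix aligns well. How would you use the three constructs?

Transferring a published proline is the customary move, but this one is likely to give you the wrong surface. In HSV-1 gB, the central helix is straight in both closed prefusion and postfusion trimers. H516P favors the primed form between them, with splayed, kinked helices and domain II shifted downward. Your good alignment suggests that HSV-2 would respond similarly.

Spend the first construct on unmodified, full-length mature gB, matching HSV-1 residues 31–904. Put a signal peptide and an affinity tag at its N terminus. Preserve the counterpart of the tethering helix at 90–105, which joins neighboring protomers and appears conserved in human alphaherpesviruses. Keep the membrane-proximal region too, because it restrains the fusion loops. The collapse of a secreted fragment does not mean that intact gB will collapse.

Express it in your Expi293 cells and extract with DDM/CHS at pH 8. For HSV-1, you could expect around four-fifths of particles to be closed. That estimate is thinly supported and may not transfer, so collect a screening dataset before ordering anything else.

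Sort the prefusion-like particles further in three dimensions. Closed trimers have bundled, straight helices under a sealed apex, whereas primed trimers show an apical crack, kinked tips and weaker tether density. Count both alongside the rods, remembering that aggregated rods may escape picking. Map surface differences on the closed class.

If you need greater uniformity, spend the second construct on the aligned equivalent of S392C/A527C, without proline. First confirm in your map that the pair is adjacent in the closed state. Do not use the Q532C equivalent, since the loop moves toward it on opening. Compare the mutant structurally with wild type, ideally including virion-derived data, and expect distortion at the cross-linked loop. Antibody reactivity alone cannot establish closure.

Keep the third construct in reserve, in case your map suggests a better cysteine pair.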